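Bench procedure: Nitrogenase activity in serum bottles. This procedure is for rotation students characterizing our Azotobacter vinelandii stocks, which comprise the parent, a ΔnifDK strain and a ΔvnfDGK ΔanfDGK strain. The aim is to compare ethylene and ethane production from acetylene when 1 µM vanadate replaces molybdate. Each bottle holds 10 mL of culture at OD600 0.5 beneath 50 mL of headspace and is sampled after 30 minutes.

1. Plan for the double deletion to be as active as the parent. Both should give roughly 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane. Assuming near-zero activity can be wrong by one or two orders of magnitude, because the mutant amasses NifDK and keeps the genes for making FeV-co, which NifDK plausibly incorporates.

2. Incubate Mo-starved cells in the medium for an hour, then centrifuge, filter and store it in polypropylene. Clean reagents and acid-washed glass alone leave 2–4 nM Mo.

3. Passage each strain at least three times with ammonium and no added Mo to drain its reserves. Wash, then derepress without ammonium at OD600 0.3 for about eight hours.

4. Choose standards using ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. Our bottles should reach about 130 ppm ethylene and 0.8 ppm ethane, including those holding the double deletion. These expectations rest on little evidence, so refine them with a pilot.

5. Inject about 50 µL for ethylene. For the much smaller ethane peak, inject 500 µL onto Porapak N at 60°C. Report ethane as absent only if you could detect 0.3%, here about 0.4 ppm. Mo-independent activity need not give 2–3%.

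6. Use cell-free bottles for background. For comparison, expect ΔnifDK to give a similar rate with about twice the ethane fraction. Parent and double-deletion cultures given 1 µM Mo should be roughly eight times faster, without detectable ethane.

7. Check deletions by PCR and immunoblot for NifDK, VnfK and VnfG before suspecting contamination. Ethane cannot identify the active protein.

8. Measure cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. At roughly 0.2 nmol ethylene/min per pmol, that explains under a tenth of the expected rate.

9. Report acetylene reduction only, since N2 fixation and growth may differ. Demonstrating FeV-co insertion would require a vanadium-free control and analysis of purified NifDK.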